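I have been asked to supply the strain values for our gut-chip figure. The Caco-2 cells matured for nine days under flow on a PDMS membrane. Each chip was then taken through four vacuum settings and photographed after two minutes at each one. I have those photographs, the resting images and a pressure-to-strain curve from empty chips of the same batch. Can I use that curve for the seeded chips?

Each photograph records a balance between the vacuum load and the stiffness of the assembly. Stiffness scales with modulus times thickness, so the PDMS should dominate.

When would that comparison mislead me? Soft epithelium can add considerable damping, enough to lengthen recoil from roughly 0.7 s to a second. If I needed recovery speed or a contact-free measure of tissue integrity, I would film a release, fit its exponential time constant and compare with the stripped chip. That effect varies between labs, so I would have to verify it here.

But these pictures were taken two minutes into a hold. Damping acts only while strain is changing, and motion lasting seconds has long since finished. The empty-chip curve is appropriate.

I will read off the strain at each pressure and spot-check it against the photographs using ε = (L − L₀)/L₀, where L and L₀ are the stretched and resting landmark spacings. Then I will report the four values with the calibration's chip-to-chip scatter.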